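A genome analyst would naturally assume that two identical proteins bind two identical stretches of DNA. But when the pair is squeezed together, one member can favour a different sequence. Searching for the doubled sequence then misses real sites, and tolerating one mismatch is unlikely to recover them.

A microbiologist might similarly expect every member of a Listeria clone to carry its lineage's PCR marker. Some have lost the gene, and test negative although genome sequencing shows them to be close matches. In both cases a variant lacks the very thing being sought, and finding it takes a different kind of evidence.

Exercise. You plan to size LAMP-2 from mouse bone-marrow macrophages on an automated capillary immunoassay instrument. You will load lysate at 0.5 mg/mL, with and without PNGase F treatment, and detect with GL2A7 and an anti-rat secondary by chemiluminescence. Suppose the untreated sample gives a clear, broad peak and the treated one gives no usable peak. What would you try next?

Solution. The assay has one way of recognising a target that comes in two forms. If conversion removes what it recognises, greater sensitivity is unlikely to help. GL2A7 is the counterpart of the search sequence or PCR, and deglycosylated LAMP-2 is the variant. You might wrongly decide that the protein had been destroyed or had failed to attach to the capillary.

On conventional westerns, GL2A7 can lose mouse LAMP-2 altogether after PNGase F, possibly because a glycan forms or shapes its epitope. Results there are inconsistent between laboratories, and in capillaries the effect is only a suspicion. Test it by including a mock digest without enzyme and assaying LAMP-1 with a digestion-tolerant antibody, such as C54H11, once you have confirmed that it works on the instrument. A normal mock and a strong, shifted control would favour lost binding. Then size the product with an independent antibody validated on deglycosylated LAMP-2.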